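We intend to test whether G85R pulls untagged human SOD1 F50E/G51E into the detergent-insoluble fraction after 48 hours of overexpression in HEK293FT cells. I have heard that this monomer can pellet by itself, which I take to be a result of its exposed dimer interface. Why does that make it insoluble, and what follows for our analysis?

Ordinarily one counts pelleted monomer as recruited, which wrongly assumes a negligible baseline. Alone, it pellets roughly like A4V by 48 hours, although its fluorescent fusions look soluble. Lost dimerization is the leading explanation, but pelleting cannot distinguish that from substitutions that sensitize the protein to detergent.

Either route yields a band without G85R, so the band cannot establish recruitment. Therefore fractionate your exact construct alone beside wild type and A4V, comparing pellet-to-supernatant ratios over three repeats. If it substantially exceeds wild type, require independent evidence that it associates with G85R.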